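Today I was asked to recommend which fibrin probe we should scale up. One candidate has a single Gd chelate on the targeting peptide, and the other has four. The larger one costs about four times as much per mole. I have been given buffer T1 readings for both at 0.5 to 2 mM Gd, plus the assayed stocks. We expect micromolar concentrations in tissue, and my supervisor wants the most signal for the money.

I could divide each slope by cost, but these tubes are far above our working concentration. Even hydrophilic peptide conjugates can self-associate and tumble more slowly. If that doubled only the monomer's relaxivity, I would halve the tetramer's apparent advantage and might pick wrongly. Straight lines over this narrow range would not reassure me.

I need about eight concentrations of each, from 0.02 to 2.5 mM Gd if soluble. For every tube I will calculate r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM. I will replicate the blanks and weakest tubes, where subtraction magnifies error, and plot r1 against log c with error bars.

A flat plot lets me keep the slope. A rising one means using the dilute plateau or, failing that, the lowest reliable value as a probable upper bound. Only then will I multiply by one or four Gd and divide by molar cost.

The evidence for association is sparse and indirect, so I will test both compounds. My recommendation stays provisional because binding and clearance also affect contrast.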